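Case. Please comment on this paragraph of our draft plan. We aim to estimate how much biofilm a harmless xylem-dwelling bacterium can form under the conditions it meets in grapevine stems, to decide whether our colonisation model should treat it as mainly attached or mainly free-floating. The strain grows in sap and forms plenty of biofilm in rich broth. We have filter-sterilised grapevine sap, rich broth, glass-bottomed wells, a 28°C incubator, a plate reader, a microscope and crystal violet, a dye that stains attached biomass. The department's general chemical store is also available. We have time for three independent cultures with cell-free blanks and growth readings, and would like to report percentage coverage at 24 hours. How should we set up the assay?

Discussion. My first instinct is to fill the wells with sap, wait 24 hours, rinse and stain. But that assay grew up around rich media, where one filling feeds a whole biofilm, and around comparisons for which any consistent surface will do. Here I need the amount itself to say something about a stem.

Does one filling of sap represent xylem? I know sap is dilute, and that a vessel wall receives a continually renewed supply. A well holds one small ration. The strain grows in sap, so outright failure doesn't worry me, but it could exhaust that ration with most of the floor still bare. A closed well also retains floating cells that flow would carry away. Both effects could make an attached organism look free-floating. Adding broth would supply food but change the physiology I want to measure, so I would replace the sap instead.

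Then there is the glass. Vessel walls present cellulose, lignin and pectin. Abundant biofilm in broth shows that the strain can stick, but broth also coats surfaces and can alter adhesins, so poor attachment to glass in sap would remain ambiguous. If the store has cellulose acetate, I can cast thin films on coverslips, convert them to cellulose with alkali and wash them thoroughly. That is only a partial imitation, but it tests whether the surface matters.

Would cellulose take up crystal violet? It may, but the planned blanks will show that, and microscopy should distinguish cells from an even background. Temperature concerns me little, since 28°C is plausible for a summer stem.

I am fairly confident that renewal matters, and less sure about the surface. I would run all three cultures on bare and cellulose-coated coverslips in the wells, allow two hours for attachment, then gently exchange the sap about every three hours, with broth as the positive control. Growth readings would come from the removed liquid, and coverage from fixed microscope fields at 24 hours. Substantial coverage in renewed sap would support an attached model, while sparse coverage alone would not establish a free-floating one.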